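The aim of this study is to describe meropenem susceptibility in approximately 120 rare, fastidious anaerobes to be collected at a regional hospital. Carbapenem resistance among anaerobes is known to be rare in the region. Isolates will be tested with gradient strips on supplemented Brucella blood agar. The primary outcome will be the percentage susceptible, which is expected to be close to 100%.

Strip results will be analyzed as read. Retesting by agar dilution would be warranted for penicillin, for which strips miss about half of the resistance across such organisms. This study concerns meropenem in a setting where resistance is known to be rare, and there the two methods almost always agree in category.

For runs with acceptable reference-strain results, we will apply the meropenem breakpoint and divide susceptible isolates by all isolates tested. We will report that percentage with a 95% confidence interval, naming the strip method, without retesting susceptible isolates.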